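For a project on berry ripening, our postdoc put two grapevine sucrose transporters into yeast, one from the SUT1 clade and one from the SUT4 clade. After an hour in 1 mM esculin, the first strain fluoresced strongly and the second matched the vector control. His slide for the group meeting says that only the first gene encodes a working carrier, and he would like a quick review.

The slide claims too much. SUT4 carriers tend to have low affinity, and 1 mM esculin can drive so little uptake that an active one vanishes into background. Rerun it and the vector control with 8 mM esculin at pH 5. If a gap opens, test whether 20 mM sucrose narrows it more than glucose or sorbitol. This suits potato SUT4, but success varies between labs, so check that the separation repeats with your grape clone. If nothing appears, try radiolabelled sucrose before calling it inactive.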